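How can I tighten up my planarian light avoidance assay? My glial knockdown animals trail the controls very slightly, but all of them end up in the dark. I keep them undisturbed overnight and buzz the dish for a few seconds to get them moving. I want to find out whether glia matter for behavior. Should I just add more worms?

Change the conditions first. Missing glia may matter mainly after prolonged neural activity, which a short buzz may never produce. Run your assay, put knockdowns and controls on an orbital shaker (50 to 100 rpm) under direct light for 20 minutes, and run it again straight away. Keep the temperature steady. Then test whether knockdowns deteriorated more than controls, including animals that never finish. Depleted worms may now be late or fail altogether. This has had little replication, so pilot it on extra controls and back off if they struggle.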